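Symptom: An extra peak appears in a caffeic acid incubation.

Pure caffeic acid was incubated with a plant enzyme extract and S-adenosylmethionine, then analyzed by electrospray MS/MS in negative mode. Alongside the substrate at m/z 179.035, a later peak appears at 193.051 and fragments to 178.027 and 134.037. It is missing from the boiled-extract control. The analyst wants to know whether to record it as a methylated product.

Action: Record it as putatively O-methylated caffeic acid. Losing •CH₃ fails as evidence when a skeleton can generate that radical itself, as methyl-free pyrroloiminoquinones apparently do by rearrangement near 40 eV in positive mode. Here the substrate is a simple phenolic acid with no such core, and the loss is the normal cleavage of an aromatic methyl ether. Subtract 178.027 from 193.051 to confirm agreement with 15.0235 Da, and integrate the peak as usual. The precursor's gain of CH₂ agrees. Run ferulic and isoferulic acid standards if the position matters.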